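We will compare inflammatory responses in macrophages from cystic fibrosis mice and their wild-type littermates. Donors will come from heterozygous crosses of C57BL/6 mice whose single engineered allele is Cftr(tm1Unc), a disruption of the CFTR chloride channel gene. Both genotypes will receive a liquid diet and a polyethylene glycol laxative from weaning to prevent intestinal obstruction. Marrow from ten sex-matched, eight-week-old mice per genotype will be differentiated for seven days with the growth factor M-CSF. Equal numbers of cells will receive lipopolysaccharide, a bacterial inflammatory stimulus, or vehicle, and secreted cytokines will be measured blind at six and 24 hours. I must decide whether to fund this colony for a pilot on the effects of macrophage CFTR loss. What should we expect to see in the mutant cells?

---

Macrophages lacking CFTR tend to respond more strongly to lipopolysaccharide, with prolonged signalling through its receptor, TLR4. What we need to judge is whether anything in this colony would hide or mimic that effect.

Illness in the donors is the first candidate, because these mutants suffer intestinal obstruction and poor growth. The liquid diet and laxative improve survival, and giving both to each genotype removes treatment as a difference. Some imprint of gut inflammation could persist in marrow progenitors, but seven days of division and differentiation in identical medium removes the immediate influence of the sick animal. That is adequate separation for a pilot.

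Genetic background comes next. The allele was made in 129-derived stem cells, and 129 strains carry defective caspase-11, which senses intracellular lipopolysaccharide. However, that gene is on chromosome 9 and Cftr is on chromosome 6. Even if the defect had survived backcrossing, it would segregate independently among littermates and would not track our genotype. With only one engineered allele, there is also no rescue transgene to restore CFTR in these cells.

Then we have the numbers. A quarter of pups should be homozygous mutants, so ten donors require about forty births before losses, and perhaps sixty to eighty in practice, which is manageable. Ten mice per group gives about 80% power for a difference of 1.3 standard deviations. If variation between mice is around 30%, that corresponds to a rise of about 40%, a useful sensitivity here. The two sampling times cover both early and accumulating cytokines.

We should expect low secretion from both genotypes with vehicle, and moderately higher inflammatory output from stimulated mutant cells, most plausibly in IL-6 and the neutrophil attractant CXCL1, perhaps up to about twofold. We can be fairly sure of the direction, though less sure of the size or of any single cytokine. The colony is worth funding for the pilot as designed.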